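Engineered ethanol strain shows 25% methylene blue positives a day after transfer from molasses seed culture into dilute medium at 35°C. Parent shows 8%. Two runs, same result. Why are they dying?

Most likely the drop in osmolarity from molasses, combined with 35°C, is bursting them. The engineering may have weakened the wall or membrane, or, if you altered glycerol production or export, raised the pressure inside. Cells must release glycerol quickly through Fps1 on dilution, and those that retain it can lyse even with a sound wall. Stepwise dilution and a cooler start should help.

Next comes heat plus accumulated ethanol or acetate, particularly if the strain makes more of either or carries a heavy expression burden. Running at 30 to 32°C should ease that. Third is starvation in the dilute medium, which added nitrogen, magnesium and vitamins would fix.

Split one seed culture of each strain into dilute medium with and without sorbitol, matched to the spent seed's osmolarity, at 30 and 35°C. Add a nutrient-supplemented flask at 35°C. Stain the seed itself, then sample at 1, 4, 8 and 24 hours. Early death prevented by sorbitol indicates osmotic shock, while later rescue suggests wall stress during growth. Sorbitol relieves both a weak wall and excess pressure, so if it rescues, compare intracellular glycerol and Zymolyase lysis with the parent. High glycerol with slow lysis favours pressure, and normal glycerol with fast lysis favours the wall. Late death that tracks ethanol or responds to nutrients points to heat and toxicity or to starvation. If the seed already stains, transfer it younger.

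Confirm with plate counts, since methylene blue also stains some stressed, living cells, and use an isotonic diluent so that counting doesn't itself kill them. If nothing rescues it, test independent transformants to separate the design from a stray mutation.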